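Dear colleague,

A genome researcher would naturally assume that more sequencing reads mean more copies of a chromosome. In Hi-C, which records contacts between stretches of DNA, the inactive X nevertheless collects extra reads, possibly because of its folding. Counting only contacts between different chromosomes largely removes the apparent gain.

An ecologist might likewise take a low forest score to mean few trees. In merged land cover maps, it can also mean that the sources disagree, so a species found in badly mapped places seems to shun forest. Each number carries something besides what its user wanted. Now consider your proposal.

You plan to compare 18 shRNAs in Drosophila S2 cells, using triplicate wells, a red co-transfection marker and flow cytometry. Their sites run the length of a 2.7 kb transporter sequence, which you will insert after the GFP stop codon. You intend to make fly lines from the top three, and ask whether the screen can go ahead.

Your candidates also vary in something you aren't trying to measure, their location, and if that moves the score it will be mistaken for merit. Remaining green is your read count or forest score, and distance from GFP is your folding or map disagreement. The resemblance is only in the logic. The specific warning comes from HEK293 cells, where long inserts can understate knockdown and faraway sites tend to fare worse, for unproven reasons. I suspect you could pass over an excellent hairpin in fly cells too.

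Please revise it first, as one full-length reporter is no guarantee of an even contest. You cannot filter out the trouble afterwards, as the Hi-C analyst can. Build separate reporters carrying about 400–650 bp each, and test every hairpin against its own piece and that piece's controls. Retest several distant hairpins on the long construct, where lower scores would support my concern. Then confirm your three on the native transcript before making flies.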